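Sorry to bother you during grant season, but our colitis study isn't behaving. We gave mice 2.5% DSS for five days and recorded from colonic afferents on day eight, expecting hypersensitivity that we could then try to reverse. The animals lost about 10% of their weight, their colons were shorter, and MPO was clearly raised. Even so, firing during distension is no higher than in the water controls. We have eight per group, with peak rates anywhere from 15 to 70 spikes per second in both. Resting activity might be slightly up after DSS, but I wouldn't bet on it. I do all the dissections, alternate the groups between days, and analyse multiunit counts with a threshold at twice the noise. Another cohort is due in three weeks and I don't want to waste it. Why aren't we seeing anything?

My best bet is that variation between recordings is hiding any effect. Your mice clearly had colitis, but multiunit rates depend heavily on how many fibres are in the electrode. With that spread, eight per group would reliably detect only an increase of roughly 60% or more.

I'd consider these causes, in order:

- Fibre number is swamping the difference. Spike-sort the existing files, blinded, and compare firing per unit, activation threshold and resting activity, keeping the mouse as your n. Where sorting fails, compare the pressure giving half-maximal firing. Avoid using peak-normalised curves alone, since they erase a uniform increase.
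- Peak rate is the wrong readout. Sensitisation may appear at low pressures or only in high-threshold units, and overlapping spikes get undercounted at the peak. Plot firing in 10 mmHg bins, with and without baseline subtraction, and check that noise, and therefore your threshold, is similar between groups.
- The afferents aren't mechanically sensitised on day eight. Acute DSS gives inconsistent hypersensitivity despite obvious inflammation, so a later time point may work better.
- The inflamed wall is stiffer, so the same pressure produces less stretch. Compare pressure-volume curves, using infusion time if your pump rate was constant. If they differ, use controlled stretch or probing in a flat sheet.

Do the reanalysis first, then use a few naive mice for a positive control. Distend before and after an inflammatory soup of bradykinin, serotonin, histamine and PGE2, at about 10 µM each. If that doesn't sensitise, troubleshoot the preparation before starting DSS. If it does and the sorted DSS data are still flat, suspect the model or timing.

For the next cohort, split the nerve into filaments with a few distinguishable units and choose one primary endpoint beforehand. Keep day eight if the reanalysis shows a signal, and otherwise record three to four weeks after DSS. Your fallback is acute sensitisation with the soup, which lets you test reversal within each preparation, or intracolonic TNBS or zymosan if you need a disease model.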